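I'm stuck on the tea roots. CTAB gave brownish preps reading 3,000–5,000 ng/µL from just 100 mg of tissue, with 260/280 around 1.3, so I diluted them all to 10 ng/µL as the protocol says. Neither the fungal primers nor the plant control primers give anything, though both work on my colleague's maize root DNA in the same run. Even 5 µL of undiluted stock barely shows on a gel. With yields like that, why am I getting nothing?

Those yields almost certainly aren't real. Tea roots are rich in polyphenols, which turn brown and absorb at 260 nm. At your readings, 5 µL would hold 15 to 25 µg of DNA and blaze on a gel. You probably have only a few ng/µL, so diluting 300 to 500 times left very little template. Carried-over polyphenols may also be inhibiting the PCR.

1. Estimate the real concentration by Qubit, or against a ladder of known mass.
2. Run the plant PCR on 1 µL of stock neat, at 1:10 and at 1:50, with BSA at 0.4 µg/µL. In parallel, spike each with the maize DNA. If spiked reactions fail, you have inhibition. If only the spiked ones work, there is too little usable tea DNA.
3. For inhibition, clean the stocks with an inhibitor removal column and elute in about 30 µL.
4. If that fails or there is too little DNA, re-extract with a bead-beating soil kit that includes inhibitor removal, since PVP alone may not rescue CTAB on phenolic-rich roots. Without a kit, grind 50 mg of young fine roots in liquid nitrogen and immediately add hot CTAB containing 2% PVP and 2% fresh beta-mercaptoethanol, working in a fume hood. Extract twice with chloroform and aim for a pale pellet.

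Kit extracts may have even worse ratios and still give endpoint bands, because not everything that absorbs UV inhibits Taq once diluted. Judge them by PCR at 1:10 and 1:50.

Get the plant control working on two or three samples before processing the rest or returning to the fungal primers.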